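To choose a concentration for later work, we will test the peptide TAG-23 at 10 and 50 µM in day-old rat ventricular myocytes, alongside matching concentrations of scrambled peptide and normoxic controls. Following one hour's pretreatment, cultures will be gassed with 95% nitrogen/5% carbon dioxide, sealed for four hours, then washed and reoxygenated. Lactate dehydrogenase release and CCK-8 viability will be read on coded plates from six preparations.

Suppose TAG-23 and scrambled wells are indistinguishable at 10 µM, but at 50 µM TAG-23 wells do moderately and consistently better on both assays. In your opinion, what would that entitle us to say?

Lactate dehydrogenase release reports membrane damage, while CCK-8 reports the reducing activity of surviving cells, so agreement between them is good evidence of less injury. A scrambled peptide matches composition, charge and dose, leaving residue order as the intended difference.

The gap could in principle arise because the scramble harms cells at 50 µM. However, toxicity from peptide load or counterions should be largely shared by TAG-23, so the scramble would need a harmful activity of its own. That is the less likely explanation, and it would show in your existing data as scrambled wells doing worse at 50 than at 10 µM. Protection would show as TAG-23 wells improving across those doses.

You would be entitled to say that 50 µM TAG-23, given as a pretreatment, moderately reduces hypoxia-reoxygenation injury in neonatal rat myocytes relative to scrambled peptide, with no detectable benefit at 10 µM. Report the paired differences with the six preparations as replicates, and take 50 µM forward as the effective concentration of the two tested.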